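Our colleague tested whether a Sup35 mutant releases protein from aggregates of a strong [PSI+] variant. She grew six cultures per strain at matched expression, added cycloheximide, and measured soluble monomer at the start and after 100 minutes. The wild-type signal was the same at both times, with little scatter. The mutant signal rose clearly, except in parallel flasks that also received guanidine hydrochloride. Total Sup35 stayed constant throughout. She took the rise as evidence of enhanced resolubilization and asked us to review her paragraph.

Her reading is sound. Judging release by a rise in soluble protein becomes misleading when the control pool shrinks during the incubation. That happens in weak, slowly fragmented variants, whose aggregates capture monomer faster than they give it back once synthesis stops. A mutant can then release considerable protein and still look flat.

Here the wild-type signal held steady, so there is no background decline to conceal anything. The control's after/before ratio is about 1, and asking whether the mutant rises is the same as asking whether it exceeds the control.

She should proceed as planned, dividing each culture's final soluble signal by its initial signal and reporting the ratios with their uncertainty and the usual test between strains. Cycloheximide excludes new synthesis as the source of the extra monomer. The loss of the rise with guanidine, which inhibits Hsp104, supports release that depends on this disaggregase.

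Her paragraph can stand. The measurement is indirect, so it gives no release rate and does not show that the cells will eventually lose the prion.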